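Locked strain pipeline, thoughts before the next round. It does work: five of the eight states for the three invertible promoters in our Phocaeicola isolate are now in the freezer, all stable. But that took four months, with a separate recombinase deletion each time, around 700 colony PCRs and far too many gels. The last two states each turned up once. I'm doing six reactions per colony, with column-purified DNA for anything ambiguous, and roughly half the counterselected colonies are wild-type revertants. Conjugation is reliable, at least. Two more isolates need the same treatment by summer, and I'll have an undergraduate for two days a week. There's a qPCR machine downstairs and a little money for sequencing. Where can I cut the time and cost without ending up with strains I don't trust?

The biggest saving is to stop repeating the deletion, which mostly freezes whichever orientations already dominate the culture. Since deleting the recombinase holds all three promoters stable, I'll delete it once per isolate, put it back under an inducible promoter on a replicating shuttle plasmid, let the promoters shuffle, and then cure the plasmid by passaging several independent cultures without antibiotic. Plasmid-borne recombinase can also even out the natural bias, bringing rare states within reach. That isn't assured in Phocaeicola, so I'll pilot this on the three missing states in the current isolate, with a counterselectable backbone so that loss is easy to select. Orientations only count after curing, because leaky expression could keep them flipping.

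The screen can shrink straight away. Half revertants is normal for allelic exchange, so one deletion PCR comes first, and only true mutants go further. Then I'll replace the six reactions with three SYBR qPCRs, each using three primers to give on and off products with melting temperatures at least 2 to 3 °C apart. The five frozen strains can validate this, along with deliberate mixtures. Diluted boiled lysates should do as template, and ambiguous colonies get restreaked instead of column purified. If the melts won't separate, one multiplex gel with distinct product sizes is the fallback.

For rare states, I'll measure orientation frequencies in the bulk culture by qPCR before curing or picking anything. A state at 1% needs about 300 colonies for a 95% chance of finding it, against about 30 at 10%, so it's better to passage longer or adjust induction until both orientations of every promoter are well represented. If the skew persists, I can reshuffle briefly from a strain one flip away. Anything still missing after two 96-well plates gets built by allelic exchange in the deletion background. That also becomes the main route if curing is troublesome, since conjugation is reliable.

Before starting the new isolates, I need to check their repeats, recombinases and antibiotic sensitivities, then confirm that the first deletion really locks all three promoters. The undergraduate can pick into plates, freeze copies and make lysates one day, then run qPCR the next.

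Sequencing money goes on long-read genomes of the final strains, starting with the two that appeared only once, in case they carry compensating mutations. I'll inspect each switch too, since the number of repeats can vary and may affect transcription. Every keeper still gets two rounds of streaking, PCR to confirm that the plasmid and intact recombinase gene are gone, and retyping after about 50 generations.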